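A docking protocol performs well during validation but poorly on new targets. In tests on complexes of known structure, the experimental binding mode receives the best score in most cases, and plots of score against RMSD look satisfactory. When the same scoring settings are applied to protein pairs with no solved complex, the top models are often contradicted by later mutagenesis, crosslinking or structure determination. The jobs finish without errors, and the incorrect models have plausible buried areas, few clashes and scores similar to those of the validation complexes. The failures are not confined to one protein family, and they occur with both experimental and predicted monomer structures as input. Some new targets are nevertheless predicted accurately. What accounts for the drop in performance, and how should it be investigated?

The likeliest explanation is that validation was easier than real prediction. Benchmarks often use bound conformations, start near the answer or add relaxed crystal poses. The native then has an advantage, while limited sampling leaves competing false minima undiscovered, so a convincing funnel can coexist with an unreliable score.

First rerun 10 to 20 validation cases exactly as new targets, using unbound or predicted monomers, random orientations and no added natives. If performance collapses, restore each advantage separately to find which mattered.

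Next, take failed targets whose structures have since been solved. Superimpose the input monomers on the complex, then refine that pose and the best wrong ones equally, including poses from another docking program. If the native wins, the search missed it, but may have missed deeper false minima too, since short random-start searches stay near where they begin. For fairly rigid pairs, generate competitors by replica-exchange docking, refine them identically, and check that independent runs populate the same basins. If the native stays lowest, broader sampling should help. If it wins only with bound backbones, use conformational ensembles or flexible refinement. If wrong poses still win, the score is at fault and needs refitting against those decoys, followed by a fresh search.

If the blind rerun stays good, suspect overfitting or an unrepresentative benchmark, and test on held-out families. New targets may bind more weakly, change shape more, or need missing cofactors or subunits.

Meanwhile, treat top models as hypotheses. Favour those that recur across independent methods, use experimental restraints where available, and keep some data back to test the result.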